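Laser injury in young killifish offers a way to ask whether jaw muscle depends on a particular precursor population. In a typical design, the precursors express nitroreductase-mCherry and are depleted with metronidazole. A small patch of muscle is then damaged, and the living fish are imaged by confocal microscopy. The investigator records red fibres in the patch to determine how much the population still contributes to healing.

Establish when each fibre became red, and whether it stayed red, before assigning it a lineage. Injured fibres appear to take up mCherry from ablated cells, so a simple tally can include fibres that received no precursor at all.

Image the same patch before injury, within hours, and daily for three days. Exclude fibres already labelled and those with early, fading colour confined to ablated wounds. Count only lasting label gained when vehicle-treated fish show repair. Because uptake is inferred from larval zebrafish, check in killifish that the brief labelling requires both ablation and injury.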